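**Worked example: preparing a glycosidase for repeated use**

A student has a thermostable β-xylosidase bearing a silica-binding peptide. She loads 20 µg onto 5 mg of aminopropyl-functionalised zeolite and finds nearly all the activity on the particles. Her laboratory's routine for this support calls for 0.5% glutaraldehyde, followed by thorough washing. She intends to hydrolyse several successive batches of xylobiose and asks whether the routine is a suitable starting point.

The amount of crosslinker needed depends on what the enzyme can be linked to. Bare zeolite offers no amines. An enzyme held there by a reversible peptide becomes permanently trapped only when neighbouring proteins are joined into a network. With a short, cold treatment, that can take about 10% glutaraldehyde, and weaker solutions leave enzyme that later leaches.

This student's support, however, carries aminopropyl groups. Each enzyme molecule sits among surface amines, and glutaraldehyde can join its lysines directly to them. Retention no longer depends on reaching another protein, so the reason for starting at a high concentration is absent.

She should go ahead with 0.5%. Stock volume equals final volume multiplied by target concentration and divided by stock concentration, so 100 µL requires 2 µL of 25% stock and 98 µL of buffer. As with any new pairing of enzyme and support, she should assay the treated particles and an eluate, obtained here with 1 M betaine at pH 6, and adjust the dose if needed. She can then begin her xylobiose reactions.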